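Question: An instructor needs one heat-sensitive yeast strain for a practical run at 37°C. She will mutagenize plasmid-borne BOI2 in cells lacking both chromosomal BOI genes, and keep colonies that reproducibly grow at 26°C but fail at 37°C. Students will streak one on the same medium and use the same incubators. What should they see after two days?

Model answer: Judging mutants at one high temperature can mislead, because heat may provoke compensation as well as damage. Several full-length boi1 alleles, recovered on centromeric plasmids but not by integration, fail at 35°C yet grow at 37°C, possibly through increased PI(4,5)P2. Finding those requires a 35°C screen.

Similar BOI2 alleles might be discarded here. However, compensation could change the class's result only if it rescued the chosen strain at 37°C, and that strain is chosen for failing under exactly those conditions. The students should see growth at 26°C and little or none at 37°C. The instructor can use the ordinary two-temperature screen and hand out any confirmed isolate.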